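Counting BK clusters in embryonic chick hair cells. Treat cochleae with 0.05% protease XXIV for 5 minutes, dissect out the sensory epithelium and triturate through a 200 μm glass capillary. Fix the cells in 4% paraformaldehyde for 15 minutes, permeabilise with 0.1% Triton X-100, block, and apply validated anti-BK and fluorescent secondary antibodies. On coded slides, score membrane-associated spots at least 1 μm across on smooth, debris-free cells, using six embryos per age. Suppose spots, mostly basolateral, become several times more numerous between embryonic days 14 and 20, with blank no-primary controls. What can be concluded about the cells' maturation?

What I am counting is antibody concentrated in a patch near the cell's outline, so I need to ask what else could put it there. Blank no-primary controls exclude autofluorescence and secondary antibody aggregates, and the validated primary makes BK the likely target, but neither tells me whose membrane carries it.

Nerve terminals are the obvious alternative. They contact the basolateral surface, mature over this period, may contain BK and can survive dissociation, and light microscopy cannot resolve two membranes across a synaptic cleft. If the hair cells had no clusters at all, though, I would expect labelled knobs or stubs protruding from the outline, and nearly blank smooth cells. A terminal large enough to give a micrometre spot should usually be visible, and only smooth, debris-free cells are being scored after protease and trituration. A few flat remnants might slip through, but to produce a severalfold rise they would have to supply most of the day 20 spots. I think that is unlikely.

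I also wonder whether the method could hide channels at day 14. Brief extracellular protease would have to erase clusters preferentially at that age, which I have little reason to expect. The size threshold matters more, because diffuse channels and small clusters go uncounted, and existing patches could cross it by growing or brightening. That limits what I can say about total channel number, but it still represents accumulation of BK in patches.

I would conclude that hair cells acquire several times more large, mainly basolateral BK clusters between days 14 and 20, a real sign of maturing membrane organisation. This fits their preparation for electrical tuning, which relies on BK channels lying close to calcium channels. The counts do not distinguish new synthesis from redistribution or show that the channels conduct, so those claims would need protein measurements and recordings.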